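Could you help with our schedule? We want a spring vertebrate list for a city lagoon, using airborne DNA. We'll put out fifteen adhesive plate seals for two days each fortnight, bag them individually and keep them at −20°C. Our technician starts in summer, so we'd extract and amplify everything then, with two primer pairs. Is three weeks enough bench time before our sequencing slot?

That depends on the PCRs working, and your schedule commits the whole season to one collecting surface before any of it meets an assay. How firmly a material traps particles says little about how cleanly they can be analysed afterwards, because the material is exposed to the processing too.

With plate seals, expect several bands of the wrong lengths. The cause hasn't been identified, and switching kits or primers, altering lysis time and removing inhibitors don't clear them. You could spend all three weeks troubleshooting, with spring already over.

Change the collector now to dry sterile cotton gauze, about 7.5 cm square, and order DNeasy Blood & Tissue with it. Don't compromise on paraffin gauze to keep some tack, as its best yield is only around half as many taxa. That figure is tentative and may owe something to size and mount, and cotton's lead shrinks sharply under other kits.

Then book a few bench days straight after the first collection. Lyse several squares whole for one hour without beads, elute twice with 50 µL, and start at 40 cycles. Once a gel shows clean products of the expected size, use that run's timing to confirm your slot.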